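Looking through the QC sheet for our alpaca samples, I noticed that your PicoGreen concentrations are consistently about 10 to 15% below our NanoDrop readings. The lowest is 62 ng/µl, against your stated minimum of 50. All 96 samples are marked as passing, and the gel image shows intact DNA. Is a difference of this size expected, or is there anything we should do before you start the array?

Yes, a difference of 10 to 15% is expected, and you do not need to do anything before we start the array.

PicoGreen selectively measures double-stranded DNA, whereas NanoDrop counts everything that absorbs at 260 nm, including residual RNA, single-stranded DNA and free nucleotides. NanoDrop therefore usually reads higher, and a small, consistent gap like yours is good agreement for genomic DNA. We would look more closely if the readings differed by about twofold or the gel showed degradation.

Even your lowest sample, at 62 ng/µl, is comfortably above our minimum of 50, so all 96 can go ahead without further cleanup or concentration.

If you use NanoDrop for future submissions prepared the same way, aim for at least 70 ng/µl to leave a safe margin.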